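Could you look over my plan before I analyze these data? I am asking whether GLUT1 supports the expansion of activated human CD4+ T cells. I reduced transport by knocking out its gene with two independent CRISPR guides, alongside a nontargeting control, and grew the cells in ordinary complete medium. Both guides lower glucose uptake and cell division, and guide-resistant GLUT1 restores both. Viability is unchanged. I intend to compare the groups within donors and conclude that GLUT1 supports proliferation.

Go ahead with the paired comparison, testing each guide against its control and its rescue. Show uptake beside proliferation, and state your conclusion as planned.

I would hesitate if you had used a compound like WZB117, because low doses can suppress respiration well before glycolysis stops. Not every lab sees that, so check both rates if you ever switch to a drug. Your intervention is genetic, which removes that chemical side effect, and the rescue ties the defect to GLUT1. You need no inhibitor titration for this claim.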